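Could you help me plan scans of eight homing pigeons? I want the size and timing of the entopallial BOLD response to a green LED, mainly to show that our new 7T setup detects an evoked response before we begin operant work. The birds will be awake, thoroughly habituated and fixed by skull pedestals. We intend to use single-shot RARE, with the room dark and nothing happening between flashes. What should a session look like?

Put an infrared eye camera in first. Well-habituated pigeons can close their eyes and appear to doze in a dark magnet, so beautifully still images don't tell you that the bird was watching. How often this happens, and how much signal it costs, are open questions.

Film some light-only runs before restricting anything. If the eyes stay open and the responses are steady, keep your design.

If the birds doze, let them drink. With your fixation, sequence and field strength, drinking barely alters a pigeon's head motion or temporal signal-to-noise, even in sessions exceeding an hour. This protocol gives measurable responses, though it isn't proven to outperform light alone:

1. Complete about three weeks of habituation. With ethical approval, remove water the night before the scan.
2. Clamp the pedestal so that the lower jaw can move. Log drinking with a piezoelectric jaw sensor and a reference sensor.
3. Turn on the LED for 2 s, and during it offer 0.2 ml of water for 1 s as a starting dose. The bird needn't do anything to earn it. Follow with 28 s of darkness.
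4. In a pilot, verify on video that the sips keep the eyes open, and give some water without light to see what it evokes.
5. Acquire five runs of 30 trials. That takes 75 minutes and offers 30 ml.
6. Select responsive entopallial voxels from run one, and measure them in runs two to five.

Look for a change of around 1%, peaking some 5 s after the LED comes on.

Because every flash comes with a sip, regression can't divide the response between them. Neither the jaw trace nor your choice of a primary visual area guarantees freedom from reward effects. A combined response is enough to show that your setup works, so if the film shows dozing, use the sips and report the response to green light plus water.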